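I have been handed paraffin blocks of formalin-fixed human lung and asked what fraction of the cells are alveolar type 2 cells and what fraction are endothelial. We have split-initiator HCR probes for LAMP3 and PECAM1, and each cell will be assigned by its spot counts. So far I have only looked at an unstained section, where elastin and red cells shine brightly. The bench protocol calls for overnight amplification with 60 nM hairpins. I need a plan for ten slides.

A spot in an HCR image need not contain RNA. Given a whole night, excess hairpins can produce signal by themselves, probably by sticking to tissue or polymerizing without an initiator, and I would count that toward positive calls. Stopping early would weaken true spots against the elastin. I will therefore keep the time and try a tenth of the concentration, 6 nM per hairpin.

That figure comes from one laboratory, with no measured size of benefit, so my first job is to run 6, 20 and 60 nM on adjacent sections, pairing each with a no-probe control. One more section gets no hairpins, to show me plain autofluorescence. I will take the lowest concentration that preserves detection in known positive cells.

Assuming that is 6 nM, ten slides need 1,000 µL. Each stock volume is 6 nM × 1,000 µL ÷ 3,000 nM, or 2 µL, so my four hairpins go into 992 µL of amplification buffer. Before mixing, I will heat them separately at 95 °C for 90 seconds and give them 30 minutes in a dark drawer at room temperature, while the sections equilibrate in buffer. Each slide then gets 100 µL, a coverslip and 12 to 16 hours in that drawer.

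Next morning I will wash for 5, 15, 15 and 5 minutes in 5× SSC with 0.1% Tween 20, stain nuclei, quench autofluorescence and mount.

I need a dye-free channel so I can drop cells that glow by themselves. Then I will count inside expanded nuclear outlines and put each marker's cutoff at the upper tail of its distribution, checking it by eye. Double positives should be rare, with type 2 cells cuboidal and endothelium flat.

I won't call these absolute molecule counts. For those I would also test 60 nM for 45 to 90 minutes, and report integrated intensity wherever spots stayed merged.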